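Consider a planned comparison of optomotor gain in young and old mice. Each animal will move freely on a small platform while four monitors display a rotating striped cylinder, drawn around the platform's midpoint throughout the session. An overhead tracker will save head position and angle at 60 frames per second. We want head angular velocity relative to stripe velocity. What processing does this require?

Start from what generates each frame. The picture depends on the stripe angle, ωt, and the cylinder's center, c. The mouse responds with head position h and head angle θ.

When c follows h, there is a path from animal to display. Shifting c too fast then makes mice appear agitated, and their reactions sometimes produce more shifts. The likely trigger is the quick movement, with tracking jumps as an alternative. That arrangement calls for low-pass filtering the recentering.

Here c is the platform's midpoint, a constant. Any change in h, real or mistaken, changes c by zero, so neither trigger exists and there is no recentering to slow.

The saved angle is therefore just the response plus tracker noise, and it never reaches the screens. Smooth it only as much as that noise requires, differentiate it, and take the following periods to calculate gain = (dθ/dt)/ω. Run the display as planned, apply identical scoring rules to both ages, and compare the gains per mouse.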